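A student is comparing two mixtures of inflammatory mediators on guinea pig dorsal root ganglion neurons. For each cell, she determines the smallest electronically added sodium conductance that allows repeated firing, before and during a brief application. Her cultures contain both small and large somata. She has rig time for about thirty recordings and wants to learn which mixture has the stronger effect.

**Which cells should she prioritise?**
She should choose medium–large transient spikers that added conductance can convert. Small putative nociceptors start near their tipping point, so both mixtures could look weak. Evidence is sparse and cutoffs vary by species, so she should pilot both sizes.

**Which stimulus should she use?**
She should apply two-second steps from −65 mV at each condition's own rheobase, rechecked as conductance rises, until more than three spikes appear.

**How should she express the effect?**
She should calculate before minus during in nS/pF, keeping zeros. Log ratios fail when mediators alone cause repetitive firing.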